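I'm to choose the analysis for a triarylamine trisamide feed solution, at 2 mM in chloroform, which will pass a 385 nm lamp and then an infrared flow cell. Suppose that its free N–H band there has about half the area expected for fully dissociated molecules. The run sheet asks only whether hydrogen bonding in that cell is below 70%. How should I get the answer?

The easy route is to count all missing absorbance as bonding, which overcounts whenever something else removes it. That may well happen here. Light makes radical cations, and a small percentage can change the spectra of several times as many molecules, apparently by mixed-valence association. My figure will be an upper bound.

But I only need to show that bonding is below a limit. Half the band remaining means at most about 50% bonding, and any contribution from oxidation puts the true value further under 70%. Separating the contributions couldn't change my answer.

I'll use the ordinary free N–H calculation, with no additional measurements, and enter "yes, at most about 50%".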